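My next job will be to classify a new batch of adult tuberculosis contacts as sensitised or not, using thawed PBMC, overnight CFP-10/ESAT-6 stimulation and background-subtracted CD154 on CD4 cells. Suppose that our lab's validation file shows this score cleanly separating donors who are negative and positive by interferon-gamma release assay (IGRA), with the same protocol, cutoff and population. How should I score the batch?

Without that file, I'd call responders on IFN-γ, TNF and IL-2. In South African adolescents' thawed cells stimulated this way, net CD154 commonly appears before IGRA conversion and doesn't increase significantly with it. But laboratories disagree on this, which makes a local comparison of IGRA-negative and IGRA-positive donors the deciding test. Ours covers exactly my protocol, population and scoring, and CD154 passes. I'll subtract each contact's unstimulated CD154 frequency from the stimulated one, apply our validated cutoff, and report the calls as usual.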